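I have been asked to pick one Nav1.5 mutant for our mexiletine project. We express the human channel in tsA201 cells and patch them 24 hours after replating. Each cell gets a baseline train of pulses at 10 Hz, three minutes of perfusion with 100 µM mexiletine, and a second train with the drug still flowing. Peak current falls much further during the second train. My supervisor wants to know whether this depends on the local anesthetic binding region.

F1760A is the standard choice, so is there any reason to distrust it here? It misleads when the question concerns the extra current that appears after about a day in mexiletine followed by washout. That chaperone-like increase persists in F1760A and is lost in Y1767A, which would then be the mutant to build first.

Our cells, however, meet the drug for only three minutes, and I am measuring inhibition while it is present. The 24 hours are just time since replating. This is acute, use-dependent block, for which F1760 is the main determinant. I will make F1760A.

I will run identical trains on wild type and mutant, checking voltage control and full availability at the holding potential. For each train I will divide the last peak by the first, then calculate drug-induced use-dependent block as 1 − (drug ratio / baseline ratio). Much weaker block in the mutant would support involvement of the region. I will also compare inactivation curves, because a gating shift can change apparent drug sensitivity.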